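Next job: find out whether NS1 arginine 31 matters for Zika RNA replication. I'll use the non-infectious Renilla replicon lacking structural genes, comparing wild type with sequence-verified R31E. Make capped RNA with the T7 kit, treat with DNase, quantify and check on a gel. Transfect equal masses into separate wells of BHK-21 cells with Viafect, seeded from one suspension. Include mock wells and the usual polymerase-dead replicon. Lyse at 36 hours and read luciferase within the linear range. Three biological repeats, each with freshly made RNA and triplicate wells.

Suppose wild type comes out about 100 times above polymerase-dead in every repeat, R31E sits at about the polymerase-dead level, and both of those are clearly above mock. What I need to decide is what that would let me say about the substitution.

A single 36-hour reading combines translation of input RNA with amplification, so could R31E simply have been delivered or translated less well? For that to explain the result, a normally replicating mutant would need roughly a hundredfold shortfall in effective input, in three separate RNA preparations, landing each time at the polymerase-dead level. Equal masses of gel-checked RNA going into the same cell suspension might differ by roughly twofold, nowhere near enough. One codon change in NS1, downstream of Renilla, is also very unlikely to impair reporter translation that much. Signal above mock shows that the mutant RNA gets in and is translated, and matching polymerase-dead is just what normal input without amplification predicts.

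The hundredfold window between wild type and polymerase-dead shows that the assay reports replication well. I could therefore say that R31E reduces Zika replicon RNA replication to below the detection limit in BHK-21 cells. Position 31 does not tolerate this charge reversal, and the defect is independent of particle assembly, since the structural genes are absent.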